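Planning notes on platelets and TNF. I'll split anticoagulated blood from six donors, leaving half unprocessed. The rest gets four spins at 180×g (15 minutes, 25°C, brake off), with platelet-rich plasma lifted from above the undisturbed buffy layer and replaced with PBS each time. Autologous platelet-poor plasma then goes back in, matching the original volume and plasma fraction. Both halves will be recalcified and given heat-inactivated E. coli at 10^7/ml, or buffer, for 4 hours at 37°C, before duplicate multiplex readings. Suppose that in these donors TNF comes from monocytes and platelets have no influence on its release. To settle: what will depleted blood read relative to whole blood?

The detail that matters is where the monocytes sit when the upper layer comes off, since losing them four times over would lower TNF regardless of platelets. After 15 minutes at 180×g, they lie in the buffy layer and among the upper red cells, while most platelets remain suspended. With the brake off and the buffy layer undisturbed, I should remove very few. Even a rough allowance of 2% per draw totals only about 8%, comparable to assay scatter. Halving TNF would take something like a 16% loss at every draw, which would mean dipping into the layer I am leaving alone.

Restoring the volume and plasma fraction keeps monocyte concentration, complement and LPS-binding protein comparable, and both halves receive the same recalcification and bacterial dose.

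Depleted blood should therefore read about the same as whole blood. TNF will be low with buffer and strongly raised with E. coli in both, and the paired ratios across the six donors should cluster near one.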